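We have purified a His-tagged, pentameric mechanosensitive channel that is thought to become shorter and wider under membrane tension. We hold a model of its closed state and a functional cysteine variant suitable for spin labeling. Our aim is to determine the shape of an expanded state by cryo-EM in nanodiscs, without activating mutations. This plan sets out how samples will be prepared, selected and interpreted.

**Lipid choice.** Our first candidate will be DSPC, assembled far below its melting point of about 55 °C. A short lipid would seem a better match for a flattened protein, but bulk bilayer thickness can predict the wrong conformation in a disc. Long, saturated DSPC favors expanded MscL, whereas DMPC and DOPC leave it closed. Too few lipids may be spreading over the area fixed by the scaffold, creating tension. This mechanism is unproven and the evidence covers one channel, so we will prepare a DOPC control in the same scaffold.

**Assembly.** After checking that several lipid rings fit around the channel, we will dissolve lipid in buffer with 20 mM cholate and 0.05% DDM and mix protein, untagged MSP1D1 and lipid at a 1:1:80 molar ratio. We will incubate for 40 minutes at room temperature, remove detergent with adsorbent beads overnight at 4 °C, and recover loaded discs by nickel affinity. We will avoid warming or adding lipid, since either might weaken the effect, although this is untested.

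**Selection.** Before imaging, we will record DEER from a tolerant site on a moving helix, reducing pump efficiency to limit multispin artifacts and expecting two distances per state. Each measured distribution P and the simulated closed distribution Q will be normalized to sum to one. We will calculate the overlap, Σ√(PQ), and the earth mover's distance, Σ|F_P − F_Q|Δr, where F is the cumulative distribution and Δr is the bin width. A sample advances if it reproducibly shows lower overlap and greater distance than the control.

**Imaging and interpretation.** Because expanded particles are heterogeneous, we will collect generously and classify without symmetry first, seeking flattened side views and wider pores. Increased hydrogen-deuterium exchange around the pore entrance will serve as independent support. A partly widened pore will be reported as expanded or possibly subconducting.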